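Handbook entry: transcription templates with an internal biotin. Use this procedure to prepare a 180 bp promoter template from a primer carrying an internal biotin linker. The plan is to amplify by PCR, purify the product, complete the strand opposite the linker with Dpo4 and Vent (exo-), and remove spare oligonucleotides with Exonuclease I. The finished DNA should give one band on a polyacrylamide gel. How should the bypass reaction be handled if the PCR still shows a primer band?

1. Purify on a silica column immediately after bypass. With primers and dNTPs present, adding Exonuclease I directly at 37 °C can yield primer dimers, a finding from bench experience rather than controlled comparison. The column removes both polymerases and their nucleotides.
2. Return the DNA to an exonuclease-compatible buffer, including the magnesium that digestion requires.
3. Only then add heat-labile Exonuclease I, since it cannot remove duplex dimers once they form. Use 0.5 µl per 100 µl for 4 min at 37 °C.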